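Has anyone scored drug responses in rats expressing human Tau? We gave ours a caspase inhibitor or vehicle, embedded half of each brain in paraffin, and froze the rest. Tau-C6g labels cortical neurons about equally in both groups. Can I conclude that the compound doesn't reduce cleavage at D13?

You can't tell yet. Tau-C6g gives paraffin staining in mouse brain that has no epitope for it, and rats may behave likewise, which wild-type sections would reveal. Your compound need not affect that background.

Separate lysates from the frozen halves by SDS-PAGE and immunoblot with Tau-C6g, using Caspase-6-cut recombinant human Tau as your standard. Compare only Tau-sized bands that neither wild-type brain nor uncut recombinant protein produces. Blank lanes would not prove that the drug worked, because cleaved brain Tau can escape detection even when the standard shows clearly.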